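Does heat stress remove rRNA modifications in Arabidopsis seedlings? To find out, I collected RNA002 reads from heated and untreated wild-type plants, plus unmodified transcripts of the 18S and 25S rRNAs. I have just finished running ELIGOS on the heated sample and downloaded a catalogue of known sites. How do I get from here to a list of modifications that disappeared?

Most people would subtract their calls from the catalogue, but that counts undetectable sites as losses. Analyse the untreated plants identically first, inspecting about five nucleotides around each site. Only well-covered sites called there and absent after heating are candidate reductions, to be confirmed independently. Other absences are undetermined. Never decide by chemical class: in E. coli, this workflow normally sees m6A2030 yet misses m6A1618. Such patterns are not consistent across all labs or organisms, so check every Arabidopsis site against your own untreated sample.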